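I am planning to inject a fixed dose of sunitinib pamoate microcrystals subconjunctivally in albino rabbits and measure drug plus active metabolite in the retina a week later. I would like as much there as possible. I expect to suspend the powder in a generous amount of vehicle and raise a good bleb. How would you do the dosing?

Fit the whole dose into 5 µL. In these rabbits, diluting it to 500 µL sacrifices roughly four fifths of the retinal level at one week. Whether the loss comes from backflow or from conjunctival vessels is unresolved, but you gain from the small injection regardless.

Choose highly loaded particles. At 50% drug, a suspension of 80 mg/mL solids carries 200 µg in 5 µL. Dilute only if it blocks the needle or doses erratically, and then minimally. Otherwise, mix it just before dosing and inject 5 µL.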